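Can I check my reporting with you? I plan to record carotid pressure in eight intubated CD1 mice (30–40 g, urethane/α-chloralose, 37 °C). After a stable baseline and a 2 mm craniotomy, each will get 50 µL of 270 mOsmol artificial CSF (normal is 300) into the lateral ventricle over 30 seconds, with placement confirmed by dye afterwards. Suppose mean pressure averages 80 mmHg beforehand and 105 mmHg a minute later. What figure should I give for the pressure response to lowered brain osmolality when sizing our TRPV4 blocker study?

Let me think about where that fluid goes. A mouse has roughly 35–40 µL of CSF altogether, only a fraction of it in the ventricles, and makes around a third of a microlitre per minute. You'd be adding more than the entire volume in 30 seconds, far faster than it can drain. That should distend the ventricles and sharply raise intracranial pressure, and I wouldn't trust a 2 mm opening to relieve it. The resulting sympathetic discharge, the Cushing response, could produce your whole rise within a minute, whatever the osmolality. The dye only confirms placement.

So 25 mmHg is the response to the injection, and you don't yet have a figure for lowered osmolality. Sizing on it could leave the blocker study badly underpowered.

I'd pilot roughly 1–2 µL given slowly, using a more dilute solution to retain an osmotic stimulus, against 300 mOsmol fluid at the same volume, rate and temperature. Use the difference between those responses, and its variability, for your calculation.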